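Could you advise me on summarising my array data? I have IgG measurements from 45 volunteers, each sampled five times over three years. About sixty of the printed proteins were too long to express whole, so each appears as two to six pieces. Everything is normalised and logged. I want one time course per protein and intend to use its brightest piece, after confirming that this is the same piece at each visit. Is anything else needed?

Yes, because a piece that starts high and never moves will pass your check perfectly. It may have reached a biological plateau or the scanner's ceiling, and your score would ignore everything changing beneath it.

First, correlate every pair of pieces across each volunteer's five visits. Five points give noisy Pearson coefficients, so average over pairs and volunteers for each protein. Be suspicious of bright proteins that agree internally no better than those near background.

Next, plot their pieces over time and look for saturation in the raw values. If the leader is flat while others change, add all the log signals and divide by the number of pieces. Use the same set throughout, and keep the leader in, since it may be your strongest real response. If only one unsaturated piece responds, your maximum is fine, and averaging would dilute it.

Finally, overlay both scores on the individual curves. Where the mean still hides movement, show the leader and the rest separately. This behaviour is documented only narrowly, so let your plots decide.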